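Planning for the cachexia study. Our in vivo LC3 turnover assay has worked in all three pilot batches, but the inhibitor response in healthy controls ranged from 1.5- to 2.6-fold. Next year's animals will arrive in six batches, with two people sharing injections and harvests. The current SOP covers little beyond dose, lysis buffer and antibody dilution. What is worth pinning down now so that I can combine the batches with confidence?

Most importantly, put every group, with and without inhibitor, in every batch, and balance both operators across groups. Your pilot range is workable if comparisons stay within batches.

Fix harvest time, food withdrawal, the interval from last injection to harvest, the muscle sampled and time to freezing. Specify sex, age, cachexia endpoint, inhibitor lot and preparation, and dosing by current weight. Record food intake, since anorexia itself alters flux, and consider pair-fed controls. Have both people rehearse one harvest together.

Make enough pooled reference lysate for every gel, freeze it in single-use aliquots, and normalize to total protein within the linear range.

Decide exclusions beforehand, then analyze individual animals with batch as a blocking factor, testing the cachexia by inhibitor interaction. Use the pilot variance to set group sizes.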